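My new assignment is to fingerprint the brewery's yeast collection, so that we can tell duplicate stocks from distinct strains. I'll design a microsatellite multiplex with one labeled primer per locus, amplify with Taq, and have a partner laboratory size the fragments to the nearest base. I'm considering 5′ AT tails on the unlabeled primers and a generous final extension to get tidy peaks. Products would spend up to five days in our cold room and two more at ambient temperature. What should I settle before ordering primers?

Those seven days matter most. Taq stays active once cycling is over and can lengthen the product, presumably by putting another untemplated base on fragments that are already A-tailed. In the Y43CS Y-STR kit, the resulting peak, about one base too long, grows even at 4°C and replaces susceptible alleles in one to four days at room temperature. VeriFiler Plus keeps its sizes for ten days, so my homemade panel could fall on either side. If it shifts, duplicate stocks might look like different strains, with perfectly tidy peaks. Another denaturation wouldn't rescue them.

First, I'll stabilize products as soon as they leave the cycler. The choices are freezing at −20°C, EDTA at about 3 mM final, or 30 µL formamide per 10 µL product. Freezing holds for at least a week, and formamide for at least ten days at room temperature. I mustn't skimp on EDTA, since 1 mM only reduces the shift.

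Second, I'll leave off the AT tails, which induce it. That doesn't replace stabilization, because other 5′ ends allow the shift too, and more loci become involved with time.

Third, I'll keep the Taq amount and final extension modest. Raising either increases the longer peak, though cutting the enzyme doesn't abolish it.

Fourth, I'll amplify a control strain at the partner laboratory and run it immediately. I'll stabilize one aliquot on the spot and leave another untreated for five cold days and two warm ones, then have them run side by side. If neither changes, the planned storage is adequate for this artifact. If only the untreated one gains a longer peak, stabilization becomes permanent.

Finally, I'll judge any suspect stored sample against a fresh run, and use the fresh trace or reamplify if the sizes have moved.

Since the plates must travel warm, I'm ordering untailed primers and enough formamide for the whole collection.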